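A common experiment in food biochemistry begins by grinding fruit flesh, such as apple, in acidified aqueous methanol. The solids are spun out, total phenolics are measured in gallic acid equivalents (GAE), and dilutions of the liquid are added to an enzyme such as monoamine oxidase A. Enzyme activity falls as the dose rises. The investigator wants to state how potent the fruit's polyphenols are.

Question 1. Why is the crude IC50 insufficient, and what should be checked?

Answer. Methanol and centrifugation do not guarantee a protein-free liquid. Apple extracts can keep a few tenths of a milligram of thaumatin-like protein per gram of flesh, and the protein fraction is itself a monoamine oxidase A inhibitor. Polyphenols may thus receive undeserved credit.

Examine extract representing 20–35 mg of flesh by reducing 15% SDS-PAGE and Coomassie staining, alongside plain sample buffer. The apple protein, predicted at about 26 kDa, migrates near 33 kDa, and mass spectrometry confirms its identity. Pair the Folin–Ciocalteu measurement with a Bradford assay, judging the latter against the band because phenolics interfere.

Question 2. How are the two kinds of inhibitor separated?

Answer. Gel filtration separates them without denaturing the protein. Pass 1 mL through 120 mL of Superdex 75 at 1 mL/min, using 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Follow absorbance at 280 nm. Protein comes off at about 0.6 column volumes, whereas polyphenols adsorb and appear around 0.9 and 1.3, so stopping at one volume loses material. Free the final pool with 1 mL of 1 M NaOH and neutralise it before the alkali degrades it. Verify by gel that the phenolic pools are clear of protein, then measure their GAE afresh.

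Question 3. What can then be concluded?

Answer. Assaying the original extract and every fraction against matched buffers gives polyphenol potency in GAE and protein potency in protein units. The protein's approximate share is crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50. Because effects may not add, this cannot replace measuring what removal does. Polyphenols bound to the protein remain possible contributors, and support comes from just one apple cultivar in vitro, so each fruit and solvent needs checking. Claims confined to the whole extract require no separation.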